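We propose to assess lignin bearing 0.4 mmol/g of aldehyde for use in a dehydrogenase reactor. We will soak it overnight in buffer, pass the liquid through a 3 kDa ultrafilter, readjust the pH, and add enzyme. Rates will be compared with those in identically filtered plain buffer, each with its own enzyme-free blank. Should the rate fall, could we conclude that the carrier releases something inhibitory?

**Review.** Most readers will worry about acidification by the lignin, but the pH is restored before the assay.

A subtler question arises whenever a loss is blamed on chemistry while a large surface is involved, since surfaces collect dissolved molecules through numerous weak attractions. Beads carrying lead-binding DNA, for example, can retain metals regardless of the sequence. Lignin similarly takes up enzymes, and at sparse aldehyde densities can leave little activity, probably through contact with its hydrophobic backbone.

That requires the enzyme to touch the solid. Here the ultrafilter removes the particles before any enzyme is added, so adsorption to the carrier cannot explain a slower rate.

The proposed reading is sound. Use the 0.4 mmol/g material as written, subtract the blanks, and treat a reproducible fall as evidence of a soluble inhibitor from the carrier.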